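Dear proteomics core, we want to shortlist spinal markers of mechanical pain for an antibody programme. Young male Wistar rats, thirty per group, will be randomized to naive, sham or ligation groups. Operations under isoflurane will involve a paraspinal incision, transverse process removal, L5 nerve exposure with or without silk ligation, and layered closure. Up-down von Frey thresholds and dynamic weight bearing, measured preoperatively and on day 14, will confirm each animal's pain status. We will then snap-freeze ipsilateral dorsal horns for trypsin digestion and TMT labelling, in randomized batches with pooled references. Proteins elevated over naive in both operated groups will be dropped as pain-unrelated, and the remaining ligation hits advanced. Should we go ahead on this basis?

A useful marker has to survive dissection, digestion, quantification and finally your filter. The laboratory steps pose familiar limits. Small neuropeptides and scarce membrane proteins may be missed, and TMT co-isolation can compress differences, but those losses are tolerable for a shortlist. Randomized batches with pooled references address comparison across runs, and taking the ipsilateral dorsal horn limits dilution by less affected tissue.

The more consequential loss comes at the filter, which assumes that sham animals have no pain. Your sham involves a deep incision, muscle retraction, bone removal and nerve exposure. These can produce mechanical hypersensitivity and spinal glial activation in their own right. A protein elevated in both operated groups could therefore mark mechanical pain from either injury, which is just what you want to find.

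Shams may have recovered by day 14, but would your tests tell you if they had not? Up-down von Frey testing finds the force at which a paw begins to withdraw, and weight bearing shows whether the rat spares that limb. Neither measures how strongly it reacts to a force that was already painful. A sham could have a normal threshold and stance while remaining hyperalgesic in the operated-side paw. After bone removal beside the nerve serving that paw, this is a real risk at two weeks. You would then certify the shams as pain-free and discard proteins associated with their remaining pain. Laboratories differ in what they find after sham surgery, so check it in your own cohort.

I would go ahead with two changes. First, test all groups before surgery and on day 14 with ascending filaments continuing well past threshold, to about 100 g, five times each. Grade responses from none through withdrawal to licking or biting, and compare shams with naives on the change in area under the curve above each paw's preoperative threshold. Second, keep shared proteins eligible unless the confidence interval for that comparison excludes a meaningful sham excess.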